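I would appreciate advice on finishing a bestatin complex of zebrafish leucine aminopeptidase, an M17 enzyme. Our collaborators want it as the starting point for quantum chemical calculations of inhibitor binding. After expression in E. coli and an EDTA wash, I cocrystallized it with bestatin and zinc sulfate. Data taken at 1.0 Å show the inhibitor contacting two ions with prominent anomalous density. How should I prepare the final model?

That density appears because bound metals absorb X-rays and scatter them with a phase shift, which both zinc and manganese do at 1.0 Å. Your ions may have come from the expression host, since manganese can withstand EDTA and resist replacement by zinc at both positions. Nobody can yet say how likely that is, and a well-behaved zinc refinement cannot exclude it.

1. Transfer a crystal through zinc-free solution containing bestatin and acquire an X-ray emission spectrum. Zinc fluoresces at 8.64 keV and manganese at 5.90 keV.

2. Measure it at 0.98 Å and again at 1.305 Å, just past the zinc edge, preserving Friedel differences.

3. Compare model-phased anomalous maps at matched resolution, with visible sulfurs as internal standards. This matters most: zinc fades about fivefold, whereas manganese strengthens by just over half. Partial changes may indicate mixed sites.

4. Match any strengthening peak to the spectrum, because iron, cobalt, nickel, and copper strengthen too.

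5. Complete refinement using that element's scattering factors and bond lengths before your collaborators start calculating.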